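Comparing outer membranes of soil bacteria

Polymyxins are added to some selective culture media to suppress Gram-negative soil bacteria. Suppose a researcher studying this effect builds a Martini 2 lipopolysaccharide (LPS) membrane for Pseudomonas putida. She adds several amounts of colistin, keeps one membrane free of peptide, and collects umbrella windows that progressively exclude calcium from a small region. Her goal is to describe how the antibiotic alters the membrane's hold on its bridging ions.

Each window arises from holding the ion count near a target while everything else responds. In Martini 2 LPS, that response can include freezing of the sugars, remaining ions and water. Colistin moves the onset toward milder depletion, so windows with identical counts may represent different physical states. Overlap and convergence tests can miss this, and a peptide that loosens calcium may seem to secure it.

Begin by defining ξ = N/(πr²), where N counts calcium through a smooth switching function in a transmembrane cylinder about 1.2 nm in radius. Record the phosphate count as well, because phosphates tend to accompany departing ions.

The decisive task is to establish mobility window by window. Over a fixed duration, such as the closing microsecond, average the lateral densities of calcium, LPS core and headgroup water separately. A blurred map indicates motion, whereas distinct peaks indicate arrest. Give water the greatest weight, since even unfrozen LPS moves slowly. For the same period, obtain the root mean square fluctuation of every lipid A phosphate, √⟨|x − ⟨x⟩|²⟩, and graph the average against ξ for each loading. The onset lies where peaks emerge and fluctuations decline relative to an unbiased membrane without peptide. Early and late segments reveal when the arrest develops.

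Only now construct the profiles, shading the frozen regions. Fit each minimum to F = k(ξ − ξ₀)² + c, in which ξ₀ is the favored density and k measures resistance to displacement. Attribute differences to displacement solely within a range that is mobile under all conditions. When none exists, or stiffness grows alongside freezing, report the two as confounded.

Finish by applying the same diagnostics to atomistic simulations with and without colistin, and see whether the direction agrees. This matters because the evidence covers little variety in composition, and excluding frozen windows is not an established correction. Some ordering may be real, and other force fields, including Martini 3, need not behave alike.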